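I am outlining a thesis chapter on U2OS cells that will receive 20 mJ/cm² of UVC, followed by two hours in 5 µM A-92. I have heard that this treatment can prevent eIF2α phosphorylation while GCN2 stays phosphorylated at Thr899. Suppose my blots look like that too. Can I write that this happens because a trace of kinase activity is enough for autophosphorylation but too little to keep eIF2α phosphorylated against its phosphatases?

You can offer that only as a candidate explanation. The effect itself can be stated plainly: in UVC-treated U2OS cells, about 5 µM A-92 prevents the rise in phospho-eIF2α while largely sparing Thr899. Labs do not all get this result, so base your sentence on your own dose series, with both sites and both total proteins blotted in irradiated and unirradiated cells.

The same pattern could also arise if Thr899 gained its phosphate before the inhibitor took hold and then shed it slowly. Your schedule leaves room for that, since the drug follows the light. Adding it beforehand might remove the mismatch, and would make a useful extra arm.

Your choice of dose does not need to wait for an explanation. Start with the lowest concentration that stops the eIF2α response and leaves unirradiated cells at baseline, remembering that about 20 µM raises phospho-eIF2α by itself.

If your blots turn out as you suppose, write: "A-92 prevented the rise in eIF2α phosphorylation while Thr899 phosphorylation persisted, which may reflect residual kinase activity or slow removal of phosphate added earlier."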